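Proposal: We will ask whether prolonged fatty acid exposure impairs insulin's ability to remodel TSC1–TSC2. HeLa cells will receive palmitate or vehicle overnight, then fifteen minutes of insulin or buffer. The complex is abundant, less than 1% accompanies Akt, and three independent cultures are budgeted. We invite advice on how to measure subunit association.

Review: The response you want occupies a small corner of the material. An estimate drawn from everything will mostly reflect the rest. In movement research, similarly, including early learning trials depresses the estimate of how people correct errors once practised.

Here the unwanted contribution comes from complexes without Akt. A subunit pulldown would make healthy and impaired cells look equally unresponsive, hiding any defect.

Please specify pan-Akt immunoprecipitation from milligrams of lysate, with an IgG control and blots for Akt, TSC2 and TSC1. Make the insulin-induced fall in TSC1/TSC2 your endpoint, and verify that TSC2/Akt is steady. If palmitate impairs remodeling, that fall should be smaller than in vehicle-treated cells.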